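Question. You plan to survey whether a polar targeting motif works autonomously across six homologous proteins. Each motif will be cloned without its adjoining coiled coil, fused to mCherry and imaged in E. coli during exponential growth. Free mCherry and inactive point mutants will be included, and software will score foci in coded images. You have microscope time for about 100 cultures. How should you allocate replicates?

Model answer. Observer bias would ordinarily be the first worry, but automated scoring of coded images deals with it. What replication cannot fix is that every construct carries two alterations, a deletion and a label, and only the deletion is being interpreted. One change to a protein can magnify or conceal the effect of another. In yeast, tags on two arginine synthesis proteins are harmless separately but together can stop growth without arginine, possibly by weakening a shared assembly.

Here the risk is concealment. Despite its monomeric reputation, mCherry seems to associate weakly with itself in bacteria, and may restore the pairing lost with the coiled coil. The survey would then overcount autonomous motifs, reproducibly. Diffuse controls would show only that each sequence is necessary. How often this happens is unknown, so each homologue needs testing.

Spend the cultures on tag variants. Fuse every motif to superfolder GFP made strictly monomeric by V206K, and to the dimerizing V206A and N149Y versions. Three cultures of each, with about 100 cells scored per culture, use 54. The three free tags take nine more, and the six full-length proteins with the monomeric tag take eighteen, making 81. Compare intact fusions at similar concentrations, and classify any motif that localizes only with the dimerizing tags as sufficient when dimerized.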